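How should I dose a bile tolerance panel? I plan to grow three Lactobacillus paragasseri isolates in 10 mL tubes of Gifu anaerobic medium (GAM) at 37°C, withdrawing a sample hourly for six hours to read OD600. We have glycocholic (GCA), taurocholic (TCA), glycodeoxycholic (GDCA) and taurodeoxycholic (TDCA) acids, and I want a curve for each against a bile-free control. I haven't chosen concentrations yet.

Best answer: You will be returning to the same tubes for hours, so your doses have to suit the broth as well as the bacteria. Serial sampling works only while each portion represents the whole. If an additive slowly changes the liquid's consistency, that stops being true, although everything looked normal at setup.

In your panel, the additive to watch is GDCA. The obvious choice of 0.1% for everything could cost you the later points of that curve, and you might mistake bad samples for a response to bile. Nobody can tell you whether they would read high or low, and a blank won't correct them.

GAM containing 0.1% GDCA can gradually turn solid, whereas 0.05% permits a six-hour assay. Use 0.05% GDCA, which is 5 mg per tube, and 0.1% for the other three. That includes TDCA, which stays usable despite having the same deoxycholate core.

This rests on one practical report, and the cause is unknown, so pilot each condition for the full six hours in your own batch of GAM, with and without cells. Tilt and pipette the tubes every hour. If any thickens, discard its readings, lower the concentration and test it again.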